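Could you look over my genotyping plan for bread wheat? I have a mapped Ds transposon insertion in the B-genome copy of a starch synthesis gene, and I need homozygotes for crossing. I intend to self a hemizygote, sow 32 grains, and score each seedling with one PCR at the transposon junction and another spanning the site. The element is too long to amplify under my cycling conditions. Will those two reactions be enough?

They will if about a third of your carriers lack the spanning band. Score at least twelve carriers to find out.

If few or none lack it, hold off on calling them hemizygous. Primers left without an intact target can amplify a related locus of the same length, most likely a homeolog, so homozygotes show both bands. That miscall is established for one T-DNA site in hexaploid Camelina, and your A and D copies are reason to check in wheat.

The essential step is to sequence the spanning and junction products from each two-band seedling itself, because a hemizygous sibling can read correctly with the very same primers. Include a wild-type spanning product. Align the spanning reads with the genomic part of the junction read, across bases that separate the subgenomes.

A match supports hemizygosity. Consistent mismatches, with a matching wild type, indicate a probable homozygote. Redesign with more 3' mismatches to the homeologs and a wider interval, then select carriers that lose the band while wild type and on-target siblings retain it.

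Should every carrier read on target, suspect an abnormal insertion and move to another allele.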